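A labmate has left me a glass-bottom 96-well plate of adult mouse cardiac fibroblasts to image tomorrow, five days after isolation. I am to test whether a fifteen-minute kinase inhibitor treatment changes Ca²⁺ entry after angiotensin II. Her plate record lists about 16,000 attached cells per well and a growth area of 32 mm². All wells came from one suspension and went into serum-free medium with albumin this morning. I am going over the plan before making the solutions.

With these cells, I check the plating arithmetic before trusting an entry measurement. The trouble comes when they spend several days far apart on glass, since they then drift toward a myofibroblast state with smaller release peaks and little or no entry. About 300 cells/mm² is a rough guide to what is enough.

Her record works out to 16,000 divided by 32, or 500 cells/mm². Ordinary seeding has already made a dense culture in these small wells. There is nothing to gain from starting again with confined drops, and fifteen minutes of inhibitor is too short to create a difference in growth.

I will run the plate tomorrow as planned, interleaving vehicle and inhibitor wells. Each gets 100 nM angiotensin II without external Ca²⁺, followed by 2 mM Ca²⁺ once the peak has passed. Because the cells touch, I will keep each measurement region well within one cell. Provided the vehicle wells show the usual two responses, I will compare the sustained rises and interpret a reproducible difference as an effect of the inhibitor.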